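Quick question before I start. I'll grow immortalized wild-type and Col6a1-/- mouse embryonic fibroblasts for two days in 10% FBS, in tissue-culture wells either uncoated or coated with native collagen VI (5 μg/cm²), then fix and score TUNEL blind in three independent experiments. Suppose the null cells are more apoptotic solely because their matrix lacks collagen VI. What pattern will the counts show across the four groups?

Wild-type fibroblasts deposit their own collagen VI, so the coating adds little for them, whereas it gives the null cells exactly what they lack. Could any adhesive coating improve survival just by helping attachment? That would require attachment to be limiting, and in 10% FBS even uncoated wells quickly adsorb vitronectin and fibronectin. Any general benefit should therefore be small, and your coated wild-type wells provide a check on it.

So expect one high group and three low ones. Uncoated null cells will have the highest TUNEL-positive fraction, null cells on collagen VI will fall to about the wild-type level, and wild-type cells will be similarly low on both surfaces.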